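On a cold gel containing potassium, a single folded strand of guanine-rich DNA can trail behind its unfolded self. That puts it among assemblies of several strands, simply because of how its loops are arranged. Call every slow band an assembly and you overcount strands. The general point is that one position on a gel can have several possible occupants. Now try a problem from neuropathology.

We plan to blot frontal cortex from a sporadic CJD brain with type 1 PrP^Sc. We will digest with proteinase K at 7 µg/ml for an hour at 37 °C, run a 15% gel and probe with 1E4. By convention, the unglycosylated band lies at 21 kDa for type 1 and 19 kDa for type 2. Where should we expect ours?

If you said 21, you assumed that each position has one owner. But gentle digestion leaves related fragments in the tube, and just as a lone strand can sit among assemblies, type 1 can turn up at 19 kDa. A reader who didn't know this brain would call it type 2.

You couldn't deduce that direction from DNA. It is a peculiarity of 1E4, which probably prefers a short fragment that more enzyme destroys. Protease-sensitive abnormal PrP can give that band as well.

So underdigestion can make the fragment look smaller, and our blot would establish no type. Add digests at 25, 50 and 100 µg/ml, with both known types, non-CJD brain and a parallel 3F4 blot. Read the band that persists above 25, where the controls come out right. Ours should settle at 21 kDa.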